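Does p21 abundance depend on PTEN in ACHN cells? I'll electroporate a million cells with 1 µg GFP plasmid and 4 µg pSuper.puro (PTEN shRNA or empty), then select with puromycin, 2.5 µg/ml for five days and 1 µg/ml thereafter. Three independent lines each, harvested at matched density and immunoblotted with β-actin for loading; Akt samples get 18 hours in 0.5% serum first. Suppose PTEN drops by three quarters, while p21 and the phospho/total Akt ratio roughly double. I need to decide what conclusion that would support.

Let's draw the chain first. PTEN removes the 3-phosphate from PIP3, so losing three quarters of it should raise Akt phosphorylation, especially in low serum, where growth factor input is small. Akt signalling can stabilize p21, both by phosphorylating it and by inhibiting GSK3. More p21 alongside more active Akt is therefore coherent, even though we usually think of p21 as a brake on growth.

Our empty vector makes no hairpin, so could expressing any hairpin produce this pattern? Hairpins can compete for the microRNA machinery or provoke an interferon response. But that would have to remove 75% of PTEN relative to actin and activate Akt in cells healthy enough to grow through selection. Crowding out microRNAs would, if anything, relieve repression of PTEN. Direct targeting is much the likelier explanation.

Next, p21 responds to stress, so we should consider electroporation and puromycin. Both arms get the same DNA load and selection, the acute shock will have passed by the time lines are established, and density is matched. A consistent twofold difference is unlikely to come from that handling.

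That leaves an off-target effect of this particular sequence on p21, which all three lines would share. It is possible, but it requires a second, accidental mechanism when we already see the intended target falling and its pathway responding. A second hairpin or an shRNA-resistant PTEN rescue would close that gap.

So we would take the result as support that p21 abundance depends on PTEN in ACHN cells, with PTEN depletion roughly doubling steady-state p21 and increasing Akt phosphorylation. We wouldn't yet have shown that Akt causes the rise, or that p21 is more stable. Those further claims would need PI3K or Akt inhibition, with p21 and Akt read under the same serum conditions, and a cycloheximide chase.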